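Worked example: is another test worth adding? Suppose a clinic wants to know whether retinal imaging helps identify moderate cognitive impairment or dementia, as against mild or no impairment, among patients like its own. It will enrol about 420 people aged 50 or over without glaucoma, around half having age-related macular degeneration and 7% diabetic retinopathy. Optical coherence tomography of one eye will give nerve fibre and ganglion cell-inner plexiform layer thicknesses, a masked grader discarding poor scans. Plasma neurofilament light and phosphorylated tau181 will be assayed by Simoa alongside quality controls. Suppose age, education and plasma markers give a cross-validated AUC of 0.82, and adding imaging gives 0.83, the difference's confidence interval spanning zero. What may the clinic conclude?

Let's start with what else changes these retinal layers. Macular degeneration can distort segmentation and thin the ganglion cell complex, while diabetic retinopathy can cause either thinning or swelling. Both could blur a cognitive signal. Would that mislead us? It could if we were asking about healthy eyes, but we are asking about patients like this clinic's own, half of whom have macular degeneration. Whatever noise their eye disease adds will also be there in practice, so it belongs in the estimate. Retinopathy, at 7%, involves only about 30 people and is unlikely to move the overall result much.

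Next we consider the discarded scans. People with worse cognition may fixate poorly, so we should compare both models in the same participants and report how many scans failed. Excluding unreadable scans generally flatters a test's practical usefulness, so it is unlikely to be hiding a large benefit.

Then we look at precision. The gain is 0.01, and an interval spanning zero does not prove that the true gain is nil. Its upper limit tells us how much benefit remains plausible, and we compare that with what would justify the extra test.

So we can conclude that these OCT measurements showed no demonstrable improvement over age, education and the two plasma markers in identifying moderate impairment or dementia in this population. The clinic has no grounds here for adding imaging for that purpose, although a small gain remains possible and the result need not carry over to people without retinal disease.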